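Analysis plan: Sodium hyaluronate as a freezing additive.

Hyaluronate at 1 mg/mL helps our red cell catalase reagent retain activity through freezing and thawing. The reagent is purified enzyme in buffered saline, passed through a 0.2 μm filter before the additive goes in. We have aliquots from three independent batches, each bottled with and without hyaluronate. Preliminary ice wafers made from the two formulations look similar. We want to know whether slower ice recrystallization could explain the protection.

A comparison with and without additive can miss inhibition when the material being preserved contains cells and the assay leaves them out. That situation calls for extra groups containing cells with and without additive. This reagent, however, is a purified, filtered enzyme, and the aliquots already contain everything that goes into the freezer. The ordinary two-group comparison is therefore appropriate.

1. We will assay both formulations from each batch without dilution, so that hyaluronate is tested at its protective concentration. Tubes will be coded to hide their identity from the person measuring.
2. We will drop 6 μL from about 1.5 m onto a slide at −78 °C, producing a thin wafer of fine ice.
3. Each wafer will anneal at −8 °C for 20 minutes. Timing will be identical throughout, because grains keep growing during the hold.
4. We will photograph the wafers under polarized light and average the ten largest crystals per field to obtain the mean largest grain size, G. Fields will be averaged to give one value per formulation per batch.
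5. For each batch, we will calculate R = G(with hyaluronate)/G(without hyaluronate). We will find the mean of log R and its 95% confidence interval, then convert both back to ratios.
6. As a check, we will add sucrose to 60% by weight to both formulations, freeze 6 μL rapidly between slides, and image every two minutes for 50 minutes at −8 °C.

An interval wholly below one, supported by slower growth in sucrose, will be reported as inhibition that may contribute to protection. A narrow interval around one, with matching growth curves, will be reported as no detectable inhibition and taken as good evidence against this mechanism under these conditions. A wide interval will call for more batches.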